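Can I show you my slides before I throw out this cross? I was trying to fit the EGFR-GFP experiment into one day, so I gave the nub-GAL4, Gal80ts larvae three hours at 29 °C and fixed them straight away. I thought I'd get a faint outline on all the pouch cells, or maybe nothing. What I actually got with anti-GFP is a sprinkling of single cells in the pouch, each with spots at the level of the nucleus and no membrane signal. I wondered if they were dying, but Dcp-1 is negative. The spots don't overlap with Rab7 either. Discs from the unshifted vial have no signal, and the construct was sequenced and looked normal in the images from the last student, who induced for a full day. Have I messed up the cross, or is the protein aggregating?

Keep the cross. You've most likely caught the first EGFR-GFP on its way to the surface. Two or three hours can give scattered positives instead of a uniform faint signal, probably because cells escape Gal80ts at different times. The receptor still has to fold and pass through the ER and Golgi. Spots around the nucleus this early are most likely ER, though fly Golgi are separate little stacks that also look like spots.

Blank unshifted discs and signal confined to the pouch suggest the cross is right. Your Dcp-1 and Rab7 results argue against death and late endosomes, and the earlier images make aggregation unlikely.

For the next round:

1. Fix siblings after 3, 6, 12 and 24 hours at 29 °C. Expect more positive cells, then membrane outlines.
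2. Give another group three hours at 29 °C, then fix after 1, 2, 4 and 6 hours at 18 °C. The isolated cells let you follow the receptor outwards, and membrane signal would show that a short pulse can reach the surface.
3. Co-stain early discs for Calnexin 99A (ER) and GM130 or Golgin-245 (Golgi). Take stacks through the full cell height, since the first membrane signal may cover the apical surface without forming outlines.

If there are still only spots at 24 hours, suspect retention, and compare with the previous student's stock and protocol.

To keep the bench work to one day, shift the vials the evening before and dissect after 16 to 24 hours. A water bath warms the food faster for short shifts.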